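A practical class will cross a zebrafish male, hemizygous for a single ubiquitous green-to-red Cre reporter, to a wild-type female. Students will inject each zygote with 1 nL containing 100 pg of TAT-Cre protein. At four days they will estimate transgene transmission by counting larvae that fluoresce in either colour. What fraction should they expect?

Here a protein is given in an amount more usual for mRNA. Such borrowed doses can fall short, probably because a transcript is translated many times while injected protein is never renewed. Indeed, 100 pg of TAT-Cre gives no visible recombination, and even conversion takes about 1 ng.

That shortfall can spoil a result only if the result depends on switching. This count accepts both colours, so a carrier is scored whether it is green, red or patchy, and a non-carrier stays dark at any dose. The class should inject as planned, divide fluorescent larvae by all larvae examined, and expect about one half, with nearly every carrier still green.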